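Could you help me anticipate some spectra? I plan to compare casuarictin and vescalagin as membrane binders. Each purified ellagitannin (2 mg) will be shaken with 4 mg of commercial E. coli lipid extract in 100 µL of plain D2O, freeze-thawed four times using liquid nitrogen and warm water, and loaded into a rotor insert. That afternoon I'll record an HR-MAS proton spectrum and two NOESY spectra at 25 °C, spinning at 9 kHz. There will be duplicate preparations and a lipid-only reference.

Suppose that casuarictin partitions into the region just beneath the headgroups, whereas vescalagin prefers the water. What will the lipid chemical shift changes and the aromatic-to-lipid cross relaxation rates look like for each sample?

Aromatic rings shield protons lying above or below their faces, so a bound tannin generally moves nearby lipid signals upfield. Cross relaxation is also local, requiring contacts within roughly 5 Å. Both measurements therefore reflect where the rings sit and how much time they spend there, although lipid motion spreads the contacts over several neighbouring segments.

Could those rings belong to breakdown products by the time you record? That would require a substantial fraction of the tannin to hydrolyse or oxidise, which generally takes alkaline conditions, sustained heat or much longer storage. Brief thaws and an afternoon at 25 °C in plain D2O should leave both compounds essentially intact.

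With casuarictin, expect upfield changes relative to the lipid-only reference, roughly hundredths of a ppm. They should be largest around the glycerol backbone and the C2 and C3 protons of the acyl chains, with smaller changes at the headgroups and little at the terminal methyls. Its aromatic protons should give clear lipid cross peaks. Once normalized for proton numbers, the cross relaxation rates should show a broad maximum over that same glycerol and upper chain region, falling toward the bilayer centre.

With vescalagin, the lipid shifts should stay close to the reference. Its cross relaxation rates should be much lower, perhaps too low to measure, with any detectable contacts mainly at the headgroups.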